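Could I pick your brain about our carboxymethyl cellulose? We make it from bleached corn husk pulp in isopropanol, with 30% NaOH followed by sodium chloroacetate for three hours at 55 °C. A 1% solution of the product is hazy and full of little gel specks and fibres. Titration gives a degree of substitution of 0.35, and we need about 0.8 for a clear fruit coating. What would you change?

I would first raise the reagent charge and cut the water. At a substitution of 0.35, incomplete dissolution is expected, and the specks and fibres also suggest uneven alkalization.

1. Check the ratios. Per mole of anhydroglucose (162 g), start with about 1.8 moles each of NaOH and fresh sodium chloroacetate, or roughly 4.5 g and 13 g per 10 g of dry pulp. A large alkali excess wastes chloroacetate as glycolate.

2. Limit the water, which also promotes that side reaction. Aim for about 10 to 15% of the liquid, counting the NaOH solution and pulp moisture, with 200 mL isopropanol per 10 g. Use 40 to 50% NaOH if necessary.

3. Open up the pulp. Mill it finely, avoid hard oven drying, and add the alkali slowly with strong stirring. Allow 60 to 90 minutes at room temperature before adding chloroacetate. Your three hours at 55 °C can stay.

The quickest test, and your fallback, is to put the existing product through a second round, since two stages usually beat one heavy dose. If substitution passes 0.7 but fibres persist, revisit milling and delignification.

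Before titrating, neutralize with acetic acid and wash with 80% ethanol until chloride-free, because residual salts can distort the result. Centrifuging the coating solution will remove the last few specks.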